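Yeast held in meiotic arrest for two cold days can assemble chromosome-pairing structures that they would normally lack. Some mutants with few DNA breaks catch up this way, probably because breaks accumulate during the wait, and their defects then look mild.

Non-growing yeast living on carbon-13 formate take label into their free amino acids within a day. By three days it has declined in most of them, probably because starving cells draw on old, unlabelled carbon.

The mechanisms differ, but in both cases continuing activity wears away an early difference.

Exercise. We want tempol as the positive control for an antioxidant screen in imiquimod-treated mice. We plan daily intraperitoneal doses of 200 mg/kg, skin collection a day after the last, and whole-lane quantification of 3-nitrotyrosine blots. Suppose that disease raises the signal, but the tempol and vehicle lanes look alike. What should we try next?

Solution. This plan also leaves living material unwatched for long enough to lose a difference. The day after dosing corresponds to the yeast's wait, during which tempol clears and inflammation may replenish nitrated proteins. We could discard a working control.

Skin 3-nitrotyrosine drops within 30 minutes of tempol but rebounds by 24 hours, even when pathology improves. Before raising the dose, therefore, add an injection 30 minutes before euthanasia. Inject vehicle controls identically, stagger the mice to equalise intervals, and snap-freeze skin immediately. For each new antioxidant, pilot early, intermediate and pre-dose collections, since tempol's timing may not transfer.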